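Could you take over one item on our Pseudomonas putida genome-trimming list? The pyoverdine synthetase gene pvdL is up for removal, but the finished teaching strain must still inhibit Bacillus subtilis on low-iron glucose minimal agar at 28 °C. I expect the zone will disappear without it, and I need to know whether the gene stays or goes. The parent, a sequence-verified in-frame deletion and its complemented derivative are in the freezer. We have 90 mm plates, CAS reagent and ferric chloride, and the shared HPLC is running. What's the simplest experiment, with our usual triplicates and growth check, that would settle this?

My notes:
The decision only needs me to find out whether the deletion strain still inhibits Bacillus on the teaching medium. PvdL builds the start of the pyoverdine backbone, so there should be no partly finished siderophore left to withhold iron. Losing the zone is plausible, but glucose gives another route to one. P. putida oxidises it in the periplasm to gluconate and 2-ketogluconate, which escape and can acidify weakly buffered agar. Would that mislead me? It would if I were claiming a mechanism, but an acid zone still meets the requirement, provided I use the exact class recipe. CAS, HPLC and added ferric chloride therefore wouldn't change the decision.

Iron could also arrive with the inocula and shrink every zone. Ordinary washed, density-matched suspensions should bring little, and the parent will show whether the assay is working. That needs no extra arm.

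The mutant might simply grow poorly without its siderophore. Our growth check will reveal that, and a strain too feeble to make a zone fails the practical anyway. Restoration in the complemented derivative would tie either kind of failure to pvdL.

Plate layout matters more. Pyoverdine diffuses, and on a shared 90 mm plate it could reach the mutant, which retains its receptor and could use it to grow. It could also suppress the nearby lawn. Either would flatter a strain that will eventually have to work alone, so each plate gets only one Pseudomonas strain.

I'll spot parent, deletion and complement centrally on separate B. subtilis lawns, using three independent cultures each and one batch of low-iron glucose agar at 28 °C. That makes nine plates, scored for growth and for clearing beyond the colony edge at the normal class reading time. If the deletion gives a clearly visible zone in all three, pvdL goes. If it loses a usable zone while parent and complement keep theirs, it stays. I lean towards it staying, and I'm confident these plates will settle it.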